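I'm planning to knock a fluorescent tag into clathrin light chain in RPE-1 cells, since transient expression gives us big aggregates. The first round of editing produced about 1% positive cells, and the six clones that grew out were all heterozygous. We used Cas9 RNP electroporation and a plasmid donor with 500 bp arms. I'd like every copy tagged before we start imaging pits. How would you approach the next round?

I'd retarget your best heterozygous clone, since at 1% efficiency, double knock-ins from parental cells will be rare. First sequence the untagged allele in all six clones. It often carries an indel that requires a new guide, and may already be null. Check that the guide won't cut the tagged allele.

Your arms are long enough, but make sure the donor disrupts the guide site and the cut lies within about 10 bp of the insertion. Electroporate RNP and donor into actively dividing cells, then give 0.5 to 1 µM AZD7648 for 24 hours to suppress end joining. After a week, single-cell sort the brightest few percent into conditioned medium and screen 50 or so clones. If yields stay low, use a donor with 2A-linked blasticidin resistance, as hTERT RPE-1 cells are often already puromycin resistant.

Confirm with junction sequencing, a western showing no untagged protein, and copy-number ddPCR, because DNA-PK inhibitors promote large deletions that mimic homozygosity. Keep two or three clones and check transferrin uptake.

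Remember that CLTA and CLTB both encode light chains, so tagging every light chain means editing both genes. That mainly matters for counting molecules. For pit lifetimes, heterozygous clones usually work well, so try imaging yours now.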